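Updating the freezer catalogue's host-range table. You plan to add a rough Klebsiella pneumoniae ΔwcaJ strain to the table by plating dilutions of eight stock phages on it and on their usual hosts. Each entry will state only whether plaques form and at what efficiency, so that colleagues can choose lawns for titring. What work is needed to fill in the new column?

Ordinary plaque assays are enough. Rough, plaque-resistant cells can retain large polysaccharide and adsorb phage, with results varying between labs, so a receptor claim would require checking your own mutants further. This table records only plaque formation, whatever the cells bind.

1. Plate serial dilutions on both lawns, so the usual host confirms that each stock is active.
2. Count individual plaques, because concentrated spots can clear without productive infection.
3. Divide the mutant titre by the usual-host titre to allow comparison between stocks. Enter that ratio, or "no plaques" with the detection limit.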